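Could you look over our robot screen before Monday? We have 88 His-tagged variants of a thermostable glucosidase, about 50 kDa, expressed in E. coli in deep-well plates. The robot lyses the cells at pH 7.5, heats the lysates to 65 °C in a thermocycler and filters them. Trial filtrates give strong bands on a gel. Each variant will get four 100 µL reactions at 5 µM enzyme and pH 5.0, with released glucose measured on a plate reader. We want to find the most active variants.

I would replace the thermocycler step with unheated metal-affinity purification. Enzyme that stays soluble through heating at neutral pH can still largely precipitate in acid, so your screen could score good variants as poor ones. Those gel bands only describe the filtrate at pH 7.5.

Each variant needs 5 µM × 0.4 mL × 50 kDa / 1000 = 0.1 mg, plus some spare. Bind clarified lysate to cobalt resin tips and wash with neutral buffer. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, since acidic elution can reduce recovery. If the glucosidase or detection reagents need chelatable metals, elute with about 240 mM imidazole and desalt. Add acidic buffer only when assembling reactions, and measure the final pH.

First hold the parent and several variants under full assay conditions, centrifuge, compare supernatants and pellets by SDS-PAGE, and confirm turnover of a known substrate. The evidence against heating is limited to one reductase, so you can keep it if heated samples pass this pilot.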